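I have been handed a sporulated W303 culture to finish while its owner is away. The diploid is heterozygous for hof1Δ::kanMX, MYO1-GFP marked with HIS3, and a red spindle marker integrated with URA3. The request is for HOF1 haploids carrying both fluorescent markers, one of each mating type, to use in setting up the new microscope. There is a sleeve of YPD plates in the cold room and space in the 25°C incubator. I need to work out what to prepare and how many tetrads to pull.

The deletion makes me pause over the plates. When the aim is to recover hof1Δ haploids in W303, cooling to 25°C is not enough. Those spores die on YPD, although most grow on synthetic glucose medium, so I would dissect onto synthetic complete plates and keep the mutants there.

However, this request is for HOF1 haploids. Every spore I want has the intact gene, and losing its deletion-bearing sisters costs me nothing. The YPD in the cold room will do.

If the three loci assort independently, one spore in eight will have HOF1 and both tags, and one in sixteen will also have a particular mating type. Twenty tetrads contain eighty spores, so I can expect about five candidates of each mating type. That is a comfortable margin.

1. I will digest the asci as usual and dissect twenty tetrads onto YPD.
2. I will incubate them at 25°C for about three or four days, until the colonies are large enough to replicate.
3. I will replica plate onto YPD with G418, medium lacking histidine and medium lacking uracil. The candidates are the G418-sensitive colonies that grow on both dropout plates.
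4. I will determine their mating types with tester strains and check both fluorescent signals under the microscope.
5. I will streak suitable isolates for single colonies, grow them in YPD and freeze them in glycerol, keeping a spare of each mating type if possible.

I expect most tetrads to give only two colonies, both sensitive to G418. That pattern would reflect the loss of deletion spores under these conditions. It would not show that HOF1 is essential, and it would give me no reason to repeat the dissection. The survivors are the very class from which I need to choose, so I can start this afternoon.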